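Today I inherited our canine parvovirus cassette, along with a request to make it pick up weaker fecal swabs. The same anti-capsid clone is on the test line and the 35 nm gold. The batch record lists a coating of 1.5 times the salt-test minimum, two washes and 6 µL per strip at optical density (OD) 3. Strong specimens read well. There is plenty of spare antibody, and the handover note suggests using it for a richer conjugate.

I should vary antibody per particle and particles per strip in one crossed experiment, downward as well as upward. A richer conjugate could cost me signal. My detector has the entire journey along the strip to occupy the very epitope the line must grab in passing. Having many copies on the capsid is no guarantee that any remain accessible, and washing only removes unbound antibody. Weak swabs ought to be most exposed.

I can't simply assume less is better, though. The masking explanation has little evidence behind it, and experience differs across labs. Some single-clone strips do best around OD 0.5, whereas others gain until background stops them at OD 4–6. Whoever uses this plan has to check their own assay.

I'll begin by repeating the salt challenge on OD 1 gold, finding the least antibody that keeps A540/A620 close to 3. Next come four blocked, washed preparations at 0.5, 1, 1.5 and 2 times that level. I'll scan them all, watching the leanest for aggregation.

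Each goes onto strips at OD 0.5, 1, 2, 4, 6 and 8, always in 6 µL. That makes 24 conditions surrounding the current recipe. With negative fecal extract, weak positive extract and a strong positive in duplicate, I need 144 strips. I'll log nominal antibody as loading in µg/mL at OD 1 × OD × 0.006 mL.

From maps of intensity and background, I'll pick the strongest stable combination with clean negatives, expanding the map if it lands on the border. Extra capture antibody or a buffer change can follow.

If added detector dims a given specimen, I'll suspect masking. If diluting a specimen strengthens its line, I'll suspect a hook or the fecal matrix. I won't claim better sensitivity until I've compared both recipes on replicated serial dilutions.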